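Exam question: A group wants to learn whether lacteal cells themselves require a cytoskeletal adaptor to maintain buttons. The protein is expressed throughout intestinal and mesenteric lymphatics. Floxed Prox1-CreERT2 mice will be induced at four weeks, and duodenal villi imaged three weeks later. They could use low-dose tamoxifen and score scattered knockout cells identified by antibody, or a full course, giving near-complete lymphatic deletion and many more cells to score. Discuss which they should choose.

Model answer: The designs differ in how much of the surrounding transport system they put at risk. When a whole network is altered, a defect at one site may reflect the breakdown of another on which it depends. More complete deletion can thus give a stronger phenotype whose origin is less clear.

Lacteals depend on mesenteric collectors to remove their lymph. A full course could damage those collectors and disturb lacteal buttons secondarily, leading the group to announce a local function that does not exist. Scoring more cells would not resolve the ambiguity.

Such indirect injury occurs in the ears of young mice: collector loss of Efnb2 disorganizes buttons in untargeted capillaries within a fortnight, unprovoked and probably through impaired flow. It is only a possibility for this adaptor, but that is enough to prevent pan-lymphatic deletion from establishing autonomy.

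The group should use the low dose and confirm that collector junctions, valves and tracer transport remain normal. They should compare button length, spacing and orientation in knockout cells, undeleted cells and lacteals of equally dosed control littermates, since undeleted cells are not automatically healthy. They can infer a local requirement if defects follow the knockout cells while the collectors stay intact.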